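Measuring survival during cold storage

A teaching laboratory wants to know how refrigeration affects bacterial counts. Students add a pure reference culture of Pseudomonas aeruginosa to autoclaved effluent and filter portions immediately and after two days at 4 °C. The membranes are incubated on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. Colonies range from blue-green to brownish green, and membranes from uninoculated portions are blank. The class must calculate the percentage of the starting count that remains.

The effluent was autoclaved before a single known strain was added. Together with the blank controls, this means that the colonies can be counted as P. aeruginosa in the ordinary way.

Effluent with its living flora needs more care. Other species can form blue or green colonies on the membrane, and most true colonies are brown-tinged. Analysts then pick all of these shades and restreak them directly on the same agar, where roughly a quarter fail but nearly all P. aeruginosa regrow. That step works by removing background organisms. These bottles have none, so it would add a day without improving the count.

Proceed as follows.

1. Record that the uninoculated controls are blank at both sampling times.
2. For each time, select membranes with 10–80 separate colonies.
3. Count all the colonies, whether blue-green or brownish. Variation in shade alone is no reason to exclude one.
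4. Calculate colony-forming units per 100 mL as colonies × 100 / mL of original sample filtered. If a dilution was used, convert it first, so that 10 mL of a hundredfold dilution counts as 0.1 mL.
5. Combine replicate membranes from a bottle by dividing their total colonies by their total original sample volume, then multiplying by 100.
6. Calculate the percentage remaining as 100 × stored concentration / starting concentration.
7. Report the mean and spread across bottles, along with the medium and incubation conditions.

The result describes cells able to form colonies under these conditions. Stressed cells may recover less well on selective agar, so label it as the percentage still recoverable on this medium. No further confirmation of the colonies is needed.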